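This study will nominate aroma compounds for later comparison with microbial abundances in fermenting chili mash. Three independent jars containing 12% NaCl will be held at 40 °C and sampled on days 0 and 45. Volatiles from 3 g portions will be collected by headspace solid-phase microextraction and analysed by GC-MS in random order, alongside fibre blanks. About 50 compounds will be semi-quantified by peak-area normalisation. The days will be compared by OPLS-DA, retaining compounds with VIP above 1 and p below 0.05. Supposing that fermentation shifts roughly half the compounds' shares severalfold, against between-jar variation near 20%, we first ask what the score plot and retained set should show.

I'll start with a volatile in the mash. Over 45 days at 40 °C it can be made, esterified, oxidised or lost to the air, through microbes or plain chemistry. All of those are real changes in the jar, although they need not all be microbial. In the vial it divides between mash, headspace and fibre, leaving the less volatile and more polar material behind. Salt is similar on both days, but acidification could release more volatile acids, and ethanol could compete for the fibre. That could distort individual compounds, but I doubt it could create or erase severalfold shifts in half the profile. Blanks and random order cover fibre background and drift.

Each peak is then divided by the total, so I wonder whether one booming compound could push the other shares down. It could, which matters when interpreting concentrations later. Here, though, the supposed shifts are already in shares, so the prediction is unaffected.

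Finally, can six samples support the model? OPLS-DA can separate even noise with 50 variables, so the picture alone proves little. But a threefold change is about 1.1 natural log units, against a standard error of roughly 0.16, giving t near 7 where about 2.8 is needed. Even twofold changes should usually pass. With unit-variance scaling, I estimate VIPs of roughly 1.3 for the shifted compounds, with most others below 1. Pareto scaling would favour large peaks and shorten the list.

I expect two clearly separated groups of three along the predictive axis, with the same split visible in ordinary PCA. With unit-variance scaling, the retained set should hold roughly 20 to 25 compounds, nearly all truly shifted, with perhaps one chance inclusion. They are reasonable nominees for the microbial comparison, described as changes in relative headspace share.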